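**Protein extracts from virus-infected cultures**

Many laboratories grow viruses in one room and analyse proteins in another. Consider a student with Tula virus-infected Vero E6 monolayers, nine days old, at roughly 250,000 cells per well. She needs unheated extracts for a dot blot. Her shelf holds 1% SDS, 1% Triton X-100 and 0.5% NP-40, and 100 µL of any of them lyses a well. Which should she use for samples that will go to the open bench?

Intuition favours SDS, the strongest denaturant, and a test on free virus would encourage that choice. Yet hantavirus-infected monolayers can remain infectious after 30 minutes in unheated SDS. Triton is also unreliable, whereas the same time in 0.5% NP-40 can leave no detectable virus. The reason is unresolved, and the evidence covers just one cell line.

The student should therefore begin with NP-40 and test it on the material she will actually handle. She lyses replicate infected wells at her greatest cell number in her smallest volume of complete buffer. Two cycles of dilution and 100-kDa ultrafiltration reduce the detergent. The retained fraction then spends at least 7–9 days on fresh cells, preferably with further passages, and an immunostained plaque assay of the medium reveals any survivors.

A negative counts only if virus grows from identically processed saline-treated infected cells and from processed uninfected lysate given a small virus spike. A single positive replicate rules the treatment out. If all are negative, she seeks biosafety approval for those exact conditions.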